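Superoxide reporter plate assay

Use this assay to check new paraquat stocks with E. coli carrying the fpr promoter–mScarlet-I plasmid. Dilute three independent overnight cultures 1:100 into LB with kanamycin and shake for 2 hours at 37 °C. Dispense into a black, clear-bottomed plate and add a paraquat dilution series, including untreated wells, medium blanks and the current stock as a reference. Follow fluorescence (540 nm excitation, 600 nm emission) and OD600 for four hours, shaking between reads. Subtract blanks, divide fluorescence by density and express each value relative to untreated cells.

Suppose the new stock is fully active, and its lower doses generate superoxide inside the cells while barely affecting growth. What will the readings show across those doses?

Paraquat takes electrons from cellular reductases and passes them to oxygen, making superoxide. This redox cycling activates SoxR, which induces SoxS, which in turn switches on fpr. Your promoter is therefore well matched to the compound, and your wavelengths, although a little off the mScarlet-I peaks, will detect it well.

Could fluorescence rise without specific promoter activation? A general increase in transcription, slower reporter breakdown or faster maturation could each do that in principle, but they would have to approach severalfold to rival the expected induction. Paraquat is not a general stimulant of expression, and mScarlet-I is already stable, so there is little degradation to block. Maturation needs oxygen, and redox cycling would, if anything, consume a little more of it. None of these is a plausible substitute for the SoxRS response.

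Dividing by density can also mislead, because slowly growing cells dilute a stable protein less, and a small OD magnifies blank errors. That matters at inhibitory doses. At your lower doses, growth is nearly the same as in untreated wells, so the effect should be small beside the induction.

You should see fluorescence per OD600 rise above the untreated value of 1 and increase with dose, while the growth curves nearly overlap. Expect a lag of roughly 30 to 60 minutes for expression and maturation, followed by clear separation over the next few hours. The very lowest doses may stay near baseline, while the stronger ones that still spare growth should plausibly reach severalfold induction and may begin to plateau. A fully active new stock should track the current stock at matched concentrations, and the rising part of the curve is the most sensitive place to compare them.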